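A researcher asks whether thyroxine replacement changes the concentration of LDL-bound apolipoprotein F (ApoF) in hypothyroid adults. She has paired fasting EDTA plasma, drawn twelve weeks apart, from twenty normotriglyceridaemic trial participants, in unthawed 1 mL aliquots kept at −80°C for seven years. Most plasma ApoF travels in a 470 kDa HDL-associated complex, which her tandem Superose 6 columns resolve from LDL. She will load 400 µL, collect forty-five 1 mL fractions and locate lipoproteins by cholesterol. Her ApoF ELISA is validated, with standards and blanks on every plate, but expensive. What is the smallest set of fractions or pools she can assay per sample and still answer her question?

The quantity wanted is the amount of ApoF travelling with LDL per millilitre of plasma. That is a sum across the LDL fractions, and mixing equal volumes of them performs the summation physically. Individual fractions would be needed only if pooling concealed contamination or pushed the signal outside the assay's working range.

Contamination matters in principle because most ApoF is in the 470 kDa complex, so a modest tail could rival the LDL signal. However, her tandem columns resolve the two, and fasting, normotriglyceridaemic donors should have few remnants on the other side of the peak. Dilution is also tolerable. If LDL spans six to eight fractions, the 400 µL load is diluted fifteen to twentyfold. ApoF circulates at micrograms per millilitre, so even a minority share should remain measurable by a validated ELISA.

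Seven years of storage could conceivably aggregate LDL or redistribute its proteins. Would ApoF that was on LDL at the blood draw still elute there? The cholesterol trace can't say, because a minor protein could leave without shifting the particle. Pairing doesn't help either, since losing most of it at both visits would erase a real difference.

Whether it leaves, and where it goes, can't be worked out from principles. Experiments on stored plasma indicate that ApoF gradually comes off LDL over months at −80°C, even without thawing, and elutes at about 96 kDa. After years little remains on LDL, while the 470 kDa pool appears stable, so the new peak can be credited to LDL. The evidence for this is limited.

She should therefore assay two pools per sample: the whole LDL peak, and the 96 kDa region after HDL and near albumin, located with size standards. Profiling every fraction from one or two samples first will confirm the peak and set boundaries that exclude the 470 kDa complex. She then multiplies each pool's concentration by its fractions' combined volume, adds the two amounts and divides by 0.4 mL, reporting the result as reconstructed LDL-bound ApoF.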